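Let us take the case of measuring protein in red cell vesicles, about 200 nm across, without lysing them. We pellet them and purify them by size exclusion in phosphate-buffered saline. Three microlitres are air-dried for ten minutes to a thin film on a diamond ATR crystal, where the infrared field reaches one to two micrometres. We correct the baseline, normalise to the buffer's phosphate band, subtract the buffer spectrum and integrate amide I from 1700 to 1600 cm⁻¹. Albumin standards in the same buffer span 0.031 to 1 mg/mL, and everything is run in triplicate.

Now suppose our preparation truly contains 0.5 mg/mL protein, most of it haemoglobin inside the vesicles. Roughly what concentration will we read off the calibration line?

The calibration transfers if protein in vesicles gives the same amide I area, relative to phosphate, as albumin does. The first difference to consider is that your protein is enclosed. A membrane about 5 nm thick does not screen the infrared field, and a whole 200 nm vesicle is well within its reach. Each drop leaves roughly 30 µg of salts and only 1.5 µg of protein, so samples and standards form similar, salt-dominated films. Parts may be thicker than the field reaches, but phosphate normalisation largely corrects for the fraction sampled. A large bias would require vesicles to segregate from the salts very differently from albumin, and I would expect uneven drying mainly to add scatter.

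The second difference is that phospholipids absorb in the reference region, an error the standards cannot cancel. However, ordinary PBS contains about 10 mM phosphate, against a rough estimate of a few tenths of a millimolar phospholipid here. That would lower your reading by a few percent. You would need several millimolar to change the answer substantially.

Finally, the amide I response could differ. That band comes mainly from backbone carbonyls, whose number per gram is almost the same in haemoglobin and albumin. Both proteins are largely helical, and integrating the whole band accommodates modest changes in shape. Haem, sphingomyelin and other membrane components add some absorption in this window, but little beside roughly 4.5 mM of peptide bonds.

You should read about 0.5 mg/mL, with roughly 0.4 to 0.6 being a reasonable practical expectation. That is comfortably within your standards, and the haemoglobin will be counted without lysing the vesicles.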